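A rule modelled on typical positives loses the atypical ones. When gut bacteria are sorted by their binding to a sugar-recognising protein, requiring that each species also be detected in the unsorted sample removes rare binders, which only sorting brings into view.

When mammary cells are grown singly in gel, requiring a visible organoid removes progenitors that make small clones, as replating the apparently empty wells reveals. Each rule demands something that a true case can do without.

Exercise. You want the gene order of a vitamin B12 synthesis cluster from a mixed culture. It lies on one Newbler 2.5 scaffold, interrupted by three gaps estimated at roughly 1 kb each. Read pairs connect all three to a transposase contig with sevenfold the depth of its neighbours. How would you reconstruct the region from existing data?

Solution. Any joining method needs an acceptance rule, and the tempting one, agreement through to the contig ends, would exclude real joins with untidy edges. Those are the counterparts of rare binders and small clones. A contig combining seven copies often terminates in sequence unique to one, so all three bridges could be refused. Simply pasting contigs together is no better, as they may overlap by hundreds of bases.

Query all contigs with the 1,000 bases facing each gap. Begin with BLASTN hits above 95% local identity and below an E-value of 1e-10, oriented into the gap. Tolerate a disagreeing repeat tip, then delete it in favour of the unique flank. Form the consensus afterwards, using each overlap once.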